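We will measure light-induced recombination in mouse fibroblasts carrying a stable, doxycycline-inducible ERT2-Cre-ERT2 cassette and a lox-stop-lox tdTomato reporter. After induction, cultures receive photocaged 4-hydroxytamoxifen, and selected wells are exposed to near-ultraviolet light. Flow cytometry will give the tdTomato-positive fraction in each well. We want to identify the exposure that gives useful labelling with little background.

We will retain the construct and run an ordinary exposure series. Flanking Cre becomes a concern when both ERT2 anchors must be cut away through PhoCl. Such fusions can photoconvert without recombining in stable cells, possibly because two cleavages are needed, and are better rebuilt as full-length Cre followed by one PhoCl and two ERT2 domains. Here, light uncages a ligand, which activates the intact protein. Nothing has to detach from Cre, so that redesign has no purpose.

All induced cultures will receive the same doxycycline pulse. We will hold the caged ligand concentration constant, vary exposure time, and wash all wells on the same schedule. Controls will include untreated cells, induced cells given light without ligand, and induced cells kept dark with caged ligand. Free 4-hydroxytamoxifen will show the attainable response.

After six days, we will subtract the matched dark fraction from each illuminated fraction and report both alongside viability. We will choose the shortest exposure that approaches the plateau without harming the cells.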